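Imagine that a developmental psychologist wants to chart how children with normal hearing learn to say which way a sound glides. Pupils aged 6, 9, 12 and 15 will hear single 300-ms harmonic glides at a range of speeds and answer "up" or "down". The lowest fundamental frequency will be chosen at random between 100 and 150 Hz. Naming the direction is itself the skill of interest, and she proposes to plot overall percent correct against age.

**Question 1. Why would that plot be hard to interpret?**

Children name shallow glides partly by how high they sound. Across her range of base frequencies, rises gain and falls lose some 15 to 30 percentage points of accuracy. Drawing the base at random does not stop children from relying on it. This influence fades beyond about 8 semitones per second, but hearing children also sometimes call steep falls "up", though less than implant users do. A change in total score with age could therefore reflect sensitivity, bias or both. Nor can she assume that pupils outgrow the height effect, since adults show it too.

**Question 2. Should she change the task?**

If she only wanted sensitivity to direction, she should. Hearing a reference and choosing which of two further glides is reversed, with all three spanning the same frequencies, gets rid of most of both biases. However, a child can do that without naming anything, so her question requires the labels. She should retain them and make every fall cover exactly the range of its corresponding rise.

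**Question 3. How should she obtain a score for each child?**

After practice with easy glides, she should present both directions equally often at doubling rates that bracket 5 semitones per second, a typical threshold for hearing children. At each rate she calculates d′ = z(H) − z(F). Here H is the proportion of rises called "up", F is the proportion of falls called "up", and z is the inverse standard normal function. Proportions of zero or one are first moved inward by half a trial.

Next she plots each direction's accuracy against rate, because an ordinary Weibull curve cannot follow a downturn for steep falls. Finally, she finds where d′ first reaches 0.77. That level mostly avoids the steep-fall errors, although children still make them, and gives thresholds close to those from odd-one-out. Estimates above d′ = 1.5 are less dependable. Her growth chart should show the rate at d′ = 0.77 against age.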